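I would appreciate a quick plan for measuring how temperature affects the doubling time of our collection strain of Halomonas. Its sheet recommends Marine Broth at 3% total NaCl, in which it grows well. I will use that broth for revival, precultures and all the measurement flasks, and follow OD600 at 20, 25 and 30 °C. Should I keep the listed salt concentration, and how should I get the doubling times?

Keep the listed 3%. A recommended NaCl level can mislead when Halomonas is transferred into LB, where about a fifth of strains fail at that level, mostly ones listed at 5% or lower. For such a transfer, you would start at 8% total NaCl and fall back to 2%. Your cells remain in Marine Broth from revival to the last reading and already thrive there, so their salt needs in LB have no bearing on your result.

Prepare one batch of broth for the whole experiment. Grow three independent precultures, and use each to start a flask at every temperature at OD600 0.05. Keep fill volume and shaking alike, and blank against uninoculated broth from the same batch.

Take readings often enough to get several points during exponential growth, within the instrument's linear range. Fit the natural logarithm of blank-corrected OD600 against time, and divide ln 2 by the slope to obtain each doubling time. Run the whole series in Marine Broth at 3% NaCl as planned.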